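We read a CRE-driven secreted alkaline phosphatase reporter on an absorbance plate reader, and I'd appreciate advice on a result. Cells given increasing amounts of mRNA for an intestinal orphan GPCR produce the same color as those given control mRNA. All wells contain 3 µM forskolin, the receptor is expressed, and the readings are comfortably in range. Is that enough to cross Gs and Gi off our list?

Keep both listed until you have retested with zero, submaximal and high forskolin, starting at 0, 5 and 50 µM. Concurrent Gs and Gi activity can cancel at every mRNA dose, even with readings in range. Low background favors seeing Gs, and high background favors Gi. Divide blank-corrected absorbance by that of identically treated control-mRNA wells, and look for a change of direction. That is only suggestive, so also block Gi/o with pertussis toxin to expose stimulation, and use Gαs/olf knockout cells, checked for forskolin responsiveness, to expose inhibition.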